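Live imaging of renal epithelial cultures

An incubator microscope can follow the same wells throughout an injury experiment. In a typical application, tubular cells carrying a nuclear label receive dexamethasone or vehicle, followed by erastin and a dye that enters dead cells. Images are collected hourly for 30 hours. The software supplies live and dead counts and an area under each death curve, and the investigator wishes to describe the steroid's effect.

Death curves from such cultures can cross, letting early harm and later protection cancel within an integrated area. Glutathione depletion probably dominates first, before receptor-dependent ferritin induction and lower available iron prevail. For each replicate and frame, therefore, plot the steroid group's viable fraction divided by the vehicle group's. Report reversal only when this ratio passes from clearly below 1 to clearly above it, with a treatment-by-time interaction in a repeated-measures model. Assay iron, ferritin and glutathione in companion wells. The mechanism remains tentative and can be tested by iron repletion.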